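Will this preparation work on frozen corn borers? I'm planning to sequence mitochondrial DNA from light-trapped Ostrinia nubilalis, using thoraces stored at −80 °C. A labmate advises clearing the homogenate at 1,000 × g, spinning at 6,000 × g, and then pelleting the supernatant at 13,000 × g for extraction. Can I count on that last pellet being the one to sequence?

Yes, this works in your species, frozen thoraces included. Expect roughly 25 percent mitochondrial reads, where unenriched DNA gives under 1 percent. The 6,000 × g pellet holds plenty of nuclear DNA, and the final pellet beats its mitochondrial-to-nuclear ratio by a factor of hundreds. Whether the middle spin improves on going straight to 13,000 × g is unsettled, but the procedure as described delivers. Give each spin 10 minutes at 4 °C, transfer the supernatant twice, and sequence DNA from the 13,000 × g pellet.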